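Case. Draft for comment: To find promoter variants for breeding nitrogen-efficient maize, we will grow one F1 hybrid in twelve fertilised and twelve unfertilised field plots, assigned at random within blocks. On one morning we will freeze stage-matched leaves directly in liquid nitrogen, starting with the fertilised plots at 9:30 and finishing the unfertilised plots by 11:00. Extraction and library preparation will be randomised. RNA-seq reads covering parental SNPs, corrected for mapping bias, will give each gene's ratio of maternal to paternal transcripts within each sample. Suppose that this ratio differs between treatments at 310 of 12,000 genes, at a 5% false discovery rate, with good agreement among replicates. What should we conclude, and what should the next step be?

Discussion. My first inclination is to call these 310 genes nitrogen-responsive cis variants. Both alleles share the same nuclei, so a changed ratio suggests that they respond differently to something. Could it be technical? Mapping bias is corrected and should be similar across treatments, library preparation is randomised, and direct freezing leaves little room for degradation. Randomised plots and matched stages deal reasonably with soil and development.

The harvest, though, is not randomised. Fertilised leaves come first, so the groups differ by roughly 45 minutes on average. I am tempted to dismiss that because a ratio within a sample cancels whatever affects both alleles equally. But would time affect them equally? Light, leaf temperature, water status and clock-driven transcription all change through the morning, and many transcripts turn over within an hour. If one parent's allele rises earlier or responds more strongly to light, the ratio moves without any contribution from nitrogen. That is just the kind of regulatory difference this method detects.

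Replicate agreement does not reassure me, because all replicates of a treatment share the same part of the morning. Nor does the false discovery rate, since these would be real differences with another cause. I could look for drift with harvest order within each group, but a flat trend over so short a span would be weak clearance for any single gene.

So I would conclude that the 310 genes probably have condition-dependent cis regulation, with nitrogen and sampling time unresolved. Many may well respond to nitrogen, but I cannot say which, and I am sure that is too little to justify promoter work or breeding.

Since this is still a draft, the repair is nearly free. I will harvest block by block, taking fertilised and unfertilised plots back to back in random order, so that the block term absorbs time. If the samples have already been collected, my next step is to retest the 310 ratios in leaves harvested that way, and pursue promoters only for genes whose treatment difference survives.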